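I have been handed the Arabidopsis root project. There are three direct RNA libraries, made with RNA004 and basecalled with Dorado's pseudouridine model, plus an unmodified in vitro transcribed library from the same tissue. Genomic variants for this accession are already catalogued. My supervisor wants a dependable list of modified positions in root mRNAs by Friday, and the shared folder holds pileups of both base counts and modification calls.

I should rank on Dorado occupancy minus the unmodified library's false-positive rate for the same centred 9-mer. I'll keep nonvariant sites reaching 20% with at least 20 reference-matching, classified reads. Asking for U-to-C miscalls as confirmation would lose real sites, because RNA004 often reads even fully modified positions as U. Nor will I count Cs as modified, since they could be mismapped reads. Only independent support earns high confidence. Findings elsewhere are mixed, so I'll check a few root contexts using paired modified and unmodified oligonucleotides.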